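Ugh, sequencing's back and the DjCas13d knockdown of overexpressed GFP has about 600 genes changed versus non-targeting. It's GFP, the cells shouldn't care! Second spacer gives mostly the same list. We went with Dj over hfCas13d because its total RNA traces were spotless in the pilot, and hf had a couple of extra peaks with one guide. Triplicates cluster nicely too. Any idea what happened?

This looks like collateral cleavage. Abundant GFP RNA keeps lots of Cas13d activated, and it then cuts bystander transcripts. Two spacers giving the same list argues strongly against sequence-specific off-targets.

The spotless traces probably ranked your enzymes backwards, because they mostly report rRNA, and orthologs seem to differ in which RNAs they prefer. Dj can disrupt many mRNAs while sparing ribosomes, whereas hf sometimes fragments rRNA yet tends to be cleaner on abundant targets. Those extra peaks are no reason to exclude it.

- Check your existing data first. Nuclear-encoded mRNAs falling relative to mitochondrial ones, which are shielded from the enzyme, would support collateral damage. Ordinary normalisation can hide a global loss.
- Run the GFP guides in cells without GFP, then qPCR five or six top hits. Collateral changes should disappear. Include a second non-targeting guide, since a misbehaving control would also give a shared list.
- Compare active and catalytically dead Dj across a tenfold to hundredfold GFP titration, with constant mCherry as a bystander. Damage should track with GFP and require active enzyme.

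Put hf through that same titration to check that it is cleaner in your cells. At matched knockdown, choose the enzyme that retains more mCherry relative to its own non-targeting control. Switching to hf and lowering target expression are the likeliest fixes, with less enzyme also worth trying. Add spike-ins per cell if you resequence, and if both enzymes misbehave at the expression you need, use siRNA or CRISPRi.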